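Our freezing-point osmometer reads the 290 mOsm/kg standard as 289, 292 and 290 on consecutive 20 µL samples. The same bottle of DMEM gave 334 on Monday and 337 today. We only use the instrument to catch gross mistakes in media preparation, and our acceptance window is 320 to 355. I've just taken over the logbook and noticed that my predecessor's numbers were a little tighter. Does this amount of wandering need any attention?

No, this needs no attention. Your standards average 290.3 and all fall within 2 mOsm/kg of the stated value, which is ordinary performance for a 20 µL freezing-point instrument. The 3 mOsm/kg difference in DMEM is under 1%, and both readings sit near the middle of a window 35 wide. The mistakes you want to catch, such as a 10% dilution error or omitted bicarbonate, would move the reading by tens.

Your predecessor's slightly tighter numbers could easily reflect practised sample loading, or just chance, given how few readings you have so far. For consistency, use a fresh tip and tube, avoid bubbles, clean the probe as the manual describes, and measure promptly. Keep the standard capped or open a fresh ampoule, because evaporation makes it read high.

Carry on running and logging the standard each day you use the instrument. If your lab has no written tolerance, 285 to 295 is a sensible one for this purpose. Should a reading fall outside that, repeat it with fresh standard, and clean and recalibrate only if it is still out.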